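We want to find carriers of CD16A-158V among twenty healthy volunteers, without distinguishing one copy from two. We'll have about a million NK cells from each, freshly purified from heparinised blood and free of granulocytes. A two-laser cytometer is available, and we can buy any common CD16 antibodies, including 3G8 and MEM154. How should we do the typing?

Best answer: The familiar worry is CD16B on neutrophils, which your purification removes.

Typing by antibody does mean treating a faint signal as a negative, which misleads when the target is too scarce for a true positive to stand out. That is probably why NK-92 transfectants can express 158V, stain clearly with 3G8, and still look weak with MEM154, so that weak staining cannot identify them as F.

The scarcity is missing in your case. Fresh primary NK cells carry abundant CD16A, and MEM154 distinguishes the variants on them. Use the ordinary method, staining separate aliquots with 3G8, MEM154 and their isotype controls. Confirm CD16 expression with 3G8, then score donors with strong MEM154 staining as V carriers and those with weak staining as F/F.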